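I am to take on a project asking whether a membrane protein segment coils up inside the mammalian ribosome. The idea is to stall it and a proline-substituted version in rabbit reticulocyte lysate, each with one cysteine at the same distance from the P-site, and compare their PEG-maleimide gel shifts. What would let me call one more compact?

I need each construct's plateau first. With bacterial SecM in extract, exposed cysteines can label about half as well on extended chains as on compact ones, inverting the interpretation. That isn't established for my lysate, so I'll check positions 45 and 40 in triplicate against a cysteine-free control, moving outward until labelling flattens.

Matching plateaus well above background would let me compare raw values near the exit. Otherwise, given real signal, I'll scan towards 20, although scanning lacks a formal comparison with single sites. I'll recalibrate positions with reference chains and call the construct that drops from its own plateau further out more compact.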